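Chemical modification is meant to tell biochemists how much one site on a protein matters: attach a reagent there, and see how much binding is lost. When the site faces the inside of a cell, though, even abundant reagent may barely enter. Inhibition that looks partial can become complete once detergent opens the membrane sufficiently.

A modest overall effect, in other words, can be a total effect on just those targets that were reached.

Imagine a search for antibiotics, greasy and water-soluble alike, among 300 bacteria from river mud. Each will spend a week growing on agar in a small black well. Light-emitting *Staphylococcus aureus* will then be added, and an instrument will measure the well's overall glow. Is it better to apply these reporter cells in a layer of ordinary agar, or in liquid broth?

Once again, the measurement pools exposed targets with any that escape exposure. The antibiotic replaces the reagent, and the agar layer replaces the membrane. Reporters directly above a producer can die while a halo survives at the wall, probably because greasy molecules move sluggishly through agar. Healthy reporters shine at 1,000 to 100,000 times background, so a thin halo is enough to bury a discovery.

No detergent is called for here, because choosing broth leaves the obstacle out. Give each well 100 µL containing about 50,000 reporter cells, keep the plates humid at 30°C, and read them at 24 and 48 hours. Bacteria that make no antibiotic can still lower the glow by competing with the reporter, so insist on darkness: a reading no higher than the average of reporter-free wells plus four standard deviations.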